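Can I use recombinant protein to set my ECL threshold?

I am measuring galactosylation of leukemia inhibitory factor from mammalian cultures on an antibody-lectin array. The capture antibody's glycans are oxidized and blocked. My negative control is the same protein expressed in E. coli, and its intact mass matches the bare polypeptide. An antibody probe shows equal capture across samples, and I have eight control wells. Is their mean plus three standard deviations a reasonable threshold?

Signal on these arrays arises when a lectin binds something held on the antibody spot. Controls can mislead when they carry other glycans: high-mannose yeast protein can bind ECL, sometimes more strongly than galactosylated protein does, and so inflate the threshold. Reports of that are mixed, and a look at your control beside buffer-only spots is the routine check.

Your control comes from E. coli and has the mass of the bare polypeptide, so it has no glycans to cause this problem. With capture matched, go ahead and use the mean plus three standard deviations.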